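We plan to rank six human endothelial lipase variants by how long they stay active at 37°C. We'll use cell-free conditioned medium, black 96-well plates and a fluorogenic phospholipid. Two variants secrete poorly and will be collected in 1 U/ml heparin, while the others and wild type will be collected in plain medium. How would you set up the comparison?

Your samples will spend their warm incubation in different surroundings. A protein goes on deteriorating after collection, at a pace that can depend on its neighbours in the tube, so small differences in preparation grow with time. Antigen-coated assay beads drift even in the refrigerator, probably through protein instability, and so unevenly that no single correction serves them all.

For you, the uneven ingredient is heparin, and its direction has to be known from measurement. At 1 U/ml and 37°C it shortens the soluble enzyme's half-life from roughly 25 minutes to 15, by an unknown mechanism. If your two poor secretors respond similarly, you could blame their mutations for the medium's effect.

Although heparin protects this lipase from the inhibitor ANGPTL3, it hastens decay, so heparin-treated variants need a heparin-treated reference of the same age. Split the wild type and the other plain harvests, and bring half of each to 1 U/ml. Keep everything cold until starting, then sample after 0, 5, 10, 20, 30 and 60 minutes at 37°C, reading at room temperature. Fit the logarithm of activity against time, omitting readings near background, and rank half-lives only at equal heparin concentrations.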